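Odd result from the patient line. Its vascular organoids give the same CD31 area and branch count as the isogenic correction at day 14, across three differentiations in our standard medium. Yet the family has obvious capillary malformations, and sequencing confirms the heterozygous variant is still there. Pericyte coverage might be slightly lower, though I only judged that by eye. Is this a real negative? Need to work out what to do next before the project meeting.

It's a real negative for CD31 area and branching in this medium, but it doesn't clear the variant. Capillary malformations are mainly dilated vessels, and I haven't measured calibre. My first move is to reanalyse the existing images blind for diameter distribution and pericyte coverage, comparing lines within each differentiation. If the mural staining isn't good enough, I'll stain spare organoids for PDGFR-beta.

If that shows nothing, the strongest explanation is a missing second hit. Familial lesions involving RASA1, and probably EPHB4, can arise where the remaining allele is lost locally, so heterozygous cells may behave normally. If our gene fits that pattern, I'll knock out the second allele and mix labelled null cells in at 10 to 30%, with fully null organoids alongside.

Our medium could also be masking a difference. Added VEGF and FGF2 favour outward sprouting over assembly within the spheroid and can change drug responses without much changing final area, though that may not extend to a variant. It's quicker to test, so I'll run both lines with and without the two factors after mesoderm induction, imaging around day 6 as well as day 14. If the corrected line fails without them, I'll try one-fifth and one-twentieth doses. I'll also measure phospho-ERK in sorted endothelial cells after starvation and a 5 to 60 minute VEGF time course. If both approaches are negative, missing flow is next, using shear on monolayers or a perfused chip.

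For the meeting, I'll report no detectable difference in area or branching across three differentiations, bring the diameter and coverage measurements, and propose the medium comparison while the editing gets started.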